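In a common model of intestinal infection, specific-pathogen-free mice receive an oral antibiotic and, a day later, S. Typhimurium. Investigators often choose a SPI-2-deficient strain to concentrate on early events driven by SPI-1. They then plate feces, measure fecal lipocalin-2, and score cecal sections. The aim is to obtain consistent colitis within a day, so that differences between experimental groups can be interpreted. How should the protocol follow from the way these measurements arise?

1. Fecal counts reflect room to grow. Streptomycin and ampicillin each thin the resident bacteria by roughly an order of magnitude, allowing resistant Salmonella to expand. Plating will therefore make either drug look successful.

2. Lipocalin-2 reflects the host response. Early colitis depends on bacteria expressing SPI-1 and engaging the mucosa. Merely carrying those genes in a large luminal population does not ensure that this happens enough to inflame the tissue.

3. The surviving community influences that response. Each drug spares different residents, and without a microbiota the difference between the drugs vanishes. Ampicillin is associated with more SPI-1 expression and tissue invasion, although those observations come from gasdermin D-deficient mice and the trigger remains unidentified. The lipocalin-2 effect does not require that genotype.

4. Equal counts can thus hide very unequal disease. With a SPI-2 mutant, the traditional streptomycin dose may leave day-one lipocalin-2 below the 200 ng/g inflammation threshold, while ampicillin can put it about two orders of magnitude higher. This is the decisive reason to choose ampicillin.

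5. Residual antibiotic also reaches the inoculum, so use a strain that is already ampicillin-resistant. Administer 20 mg ampicillin sodium salt in 50 µL sterile water once by oral gavage. Infect by mouth 24 hours afterward with 5 × 10^7 CFU.

6. Anything that changes the community can imitate a group effect. Hold pretreatment constant, and compare genotypes using littermates.

7. Colonization and inflammation need separate checks, particularly as the evidence comes from a single institution. Pilot your actual strain at your intended endpoint. Expect negligible lipocalin-2 before infection, followed at one day by values far above threshold, around 10^9 CFU/g feces, and histological colitis.

8. The argument has boundaries. With wild-type Salmonella, streptomycin may suffice for later endpoints, while strains lacking both secretion systems cause little inflammation after either drug.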